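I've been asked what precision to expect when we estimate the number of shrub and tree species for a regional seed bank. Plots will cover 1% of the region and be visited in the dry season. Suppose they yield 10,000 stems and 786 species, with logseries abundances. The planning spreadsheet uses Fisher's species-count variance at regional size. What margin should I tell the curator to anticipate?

I notice that the spreadsheet would return practically the same margin if we measured every stem in the region. An uncertainty that is indifferent to effort can't include the error of reaching from a small part to the whole, so it will be too optimistic when the part is tiny.

Solving s = α ln(1 + n/α), with s = 786 and n = 10,000, gives diversity α near 200. The spreadsheet would promise about ±23 species, and the curator would allow too little spare storage.

That figure arises because Fisher's variance stops growing near α ln 2, here a standard error of 12. At 1% coverage I should expect three to five times that, even with the right abundance model, so I must work from the observed counts and areas.

For sampled area a and regional area A, ω = aα/n, and S = α ln(1 + A/ω) comes to about 1,700. The unseen number U = S − s is about 917. With x = a/(a + ω) and X = A/(A + ω), Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x), or roughly 2,330. The standard error is 48, so I'll tell the curator to expect about ±95 species, assuming the logseries holds throughout the region.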